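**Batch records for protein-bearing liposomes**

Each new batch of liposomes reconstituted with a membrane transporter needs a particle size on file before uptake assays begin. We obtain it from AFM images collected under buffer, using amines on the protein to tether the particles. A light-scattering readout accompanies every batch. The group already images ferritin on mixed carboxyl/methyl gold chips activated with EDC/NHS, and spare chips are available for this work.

1. **Start with coated mica instead of the spare chips.** Rigid proteins are fairly insensitive to the support, but membranes are not. On those chips, vesicles can be scarcer, flatter and about half the expected size.
2. **Coat freshly cleaved mica with 100–200 µL of 0.01% poly-L-lysine, followed by 0.2% glutaraldehyde.** Allow 30 minutes each and wash with PBS after both. This provides amine-reactive anchors that tend to spare vesicle height.
3. **Add 15 µL of liposomes for 30 minutes, then wash.** Exclude Tris and glycine, which compete for the anchors.
4. **Scan wet within a day.** Tapping with a cantilever near 0.1 N/m limits compression.
5. **Record (D²H)^(1/3) for about 100 particles.** Combining tip-corrected diameter D with height H allows for flattening.
6. **Compare with the scattering readout, which overweights large particles.** The surface advice rests on sparse exosome evidence and may not transfer to liposomes.
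7. **Change surfaces if coverage is poor and large liposomes are absent.** These signs suggest bursting or selective binding, which step 5 cannot correct.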